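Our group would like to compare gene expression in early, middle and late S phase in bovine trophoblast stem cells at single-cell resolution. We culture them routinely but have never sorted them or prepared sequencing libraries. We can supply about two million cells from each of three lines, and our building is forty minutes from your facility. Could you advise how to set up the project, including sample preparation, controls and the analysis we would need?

I would sort live cells into early, middle and late S by DNA content, then run 10x 3' single-cell RNA sequencing, with your three lines as biological replicates. Have the facility handle staining, sorting and libraries, and begin with a sorting pilot on one line.

Harvest subconfluent cultures at matched passage and time after feeding. Dissociate with Accutase or TrypLE, deplete any feeders, and pass through a 40 micron strainer, aiming for over 90% viability. Two million cells is ample, and forty minutes on ice in medium with 10 µM Y-27632 should be fine.

On arrival, stain with Hoechst 33342, starting at 5 to 10 µg/mL for 30 to 45 minutes at 37°C, and add a viability dye. Using a 100 micron nozzle, collect 30,000 to 50,000 singlets each from G1, three equal S windows and G2/M. Binucleate or polyploid trophoblast cells can overlap G2/M, so check differentiation markers later. Target 1,000 to 2,000 cells per fraction per line at 30,000 to 50,000 reads each. Lipid tags let you pool fractions, whereas human or mouse hashing antibodies may not bind bovine cells.

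Include unstained and single-stain controls for gating, and sequence an unstained, unsorted sample to reveal handling effects. In the pilot, pulse a spare culture with 10 µM EdU for 30 minutes and confirm that the sorted S fractions are labeled. Process all fractions from a line together so that batch cannot mimic phase.

For analysis, align to the bovine ARS-UCD reference, remove damaged cells and doublets, and sum counts by line and fraction. Compare fractions in edgeR or DESeq2 with line as a blocking factor, and do not regress out the cell cycle. Keep sorted S cells even if Seurat calls many of them G1. That is its fallback label when neither S nor G2/M scores positive, and its human tumor markers may fit your cells poorly.

If Hoechst resolves S poorly, sequence unsorted cells and order them computationally, accepting softer boundaries. Markers of S progression may not transfer between cell systems, so validate them in yours. Without usable sorted fractions, the facility could sequence DNA and RNA from the same cells in a small plate experiment with G1 controls, and select genes that track the fraction of the genome replicated. If you need each cell's measured DNA content, choose index sorting with Smart-seq3 instead of 10x.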